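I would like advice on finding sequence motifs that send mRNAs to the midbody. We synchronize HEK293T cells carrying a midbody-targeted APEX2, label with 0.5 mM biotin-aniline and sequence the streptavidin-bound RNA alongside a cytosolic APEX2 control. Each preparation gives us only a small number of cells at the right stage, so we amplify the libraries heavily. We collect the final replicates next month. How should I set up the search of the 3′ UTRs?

Improve RNA capture first, because sparse libraries give unreliable gene lists for motif searches. Your probe dose limits yield. Load both lines with 5 mM biotin-aniline for 30 minutes at 37°C, then give 1 mM peroxide for 10 seconds and quench. Expect more RNA with similar specificity and little toxicity from the probe itself. Do not substitute 5 mM biotin-phenol, which adds off-target transcripts. Confirm by RT-qPCR that recovery beats 0.5 mM while the ratio of local to distant RNA holds. Then search UTRs enriched over your cytosolic control against expression-matched, unenriched ones.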